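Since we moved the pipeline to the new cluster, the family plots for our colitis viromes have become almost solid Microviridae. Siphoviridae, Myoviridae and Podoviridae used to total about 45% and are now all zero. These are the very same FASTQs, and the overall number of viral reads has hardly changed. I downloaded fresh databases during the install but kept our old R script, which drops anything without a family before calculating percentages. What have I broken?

Your data are almost certainly fine. ICTV abolished Siphoviridae, Myoviridae and Podoviridae in 2022, and your fresh databases reflect that. Many of those phages now sit in class Caudoviricetes with no family, so your script discards them and inflates Microviridae.

To confirm, count Caudoviricetes reads before filtering. They should roughly account for the missing share.

Change the script to keep those reads under their lowest assigned rank, such as "unclassified Caudoviricetes", and use all viral reads as the denominator. Check for hard-coded "Caudovirales" too, since that order also went.

The old families don't map neatly onto new ones, so rerun everything you're comparing against one dated database and redo any family-level statistics. To reproduce the earlier figures, use the old database with its matching taxonomy files.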